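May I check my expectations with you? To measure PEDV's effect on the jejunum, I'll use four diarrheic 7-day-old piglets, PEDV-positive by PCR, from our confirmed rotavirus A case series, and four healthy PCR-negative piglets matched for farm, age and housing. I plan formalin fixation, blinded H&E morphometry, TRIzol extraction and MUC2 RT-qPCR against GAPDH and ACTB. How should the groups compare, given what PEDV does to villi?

What stops me is that your sick piglets come from a confirmed rotavirus A case series. As I read it, all four carry both rotavirus and PEDV. Could the rotavirus be minor enough to ignore? It would have to affect different cells or do little at this age. But it infects mature villous enterocytes in the jejunum, just as PEDV does, and causes villous atrophy in suckling piglets by itself. PEDV is usually more severe, yet both push the same way, and matching for farm, age and housing cannot separate them.

I would still expect much shorter, blunted or fused villi in the sick group, probably with deeper crypts. The villus-to-crypt ratio might fall from roughly six or seven to between one and three. MUC2 may well be lower as goblet cells are depleted, although that is less certain and depends on the stage of infection. Rotavirus can alter goblet cells and mucin too, so neither readout would tell you how much PEDV contributed.

To measure PEDV's effect, I would recruit PEDV-positive piglets from outside that series and require both cases and controls to test negative for rotaviruses, TGEV and deltacoronavirus. If your series includes rotavirus-only piglets of the same age, comparing them with these four would give a rough idea of what PEDV adds. With the present eight animals, you can report only PEDV and rotavirus A coinfection versus healthy controls.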